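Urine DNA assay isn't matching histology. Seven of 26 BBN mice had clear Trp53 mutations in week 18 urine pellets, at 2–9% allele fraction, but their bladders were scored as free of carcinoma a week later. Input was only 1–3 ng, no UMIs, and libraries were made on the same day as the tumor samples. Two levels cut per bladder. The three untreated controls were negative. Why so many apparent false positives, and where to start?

Some are probably real, since BBN produces Trp53 mutant clones before carcinoma appears, but exclude tumor carryover first. Three negative controls can't do that. I'd work in this order:

1. Compare the exact variants with those in that day's tumors. Matches, especially multiple or non-hotspot ones, suggest contamination or index hopping. Remake urine libraries separately, with unique dual indexes and extraction blanks.

2. Retest the original DNA in duplicate, ideally by ddPCR, or a second pellet if extraction was shared. Your input is only about 300 to 900 genome copies, and library losses let early PCR errors reach several percent. Discount calls that don't repeat. Next time, use UMIs and pool collections to approach 10 ng.

3. Step section the seven bladders every 100 to 200 µm, with some urine-negative ones, and have them read blind for dysplasia and carcinoma in situ. Two levels can easily miss small lesions. Staining for p53 helps locate clones, and spare unstained sections let you microdissect and genotype them.

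4. If confirmed variants remain unexplained, examine any saved kidneys and ureters, which also shed into urine. If your mice are BALB/c females, do this alongside step 1, because by week 18 they can have renal pelvis or ureter carcinoma with no bladder cancer. Section both sides, even if they look normal.

Finding the same variant in that mouse's urothelium would show that the assay correctly detects mutant clones, although that alone doesn't diagnose carcinoma.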